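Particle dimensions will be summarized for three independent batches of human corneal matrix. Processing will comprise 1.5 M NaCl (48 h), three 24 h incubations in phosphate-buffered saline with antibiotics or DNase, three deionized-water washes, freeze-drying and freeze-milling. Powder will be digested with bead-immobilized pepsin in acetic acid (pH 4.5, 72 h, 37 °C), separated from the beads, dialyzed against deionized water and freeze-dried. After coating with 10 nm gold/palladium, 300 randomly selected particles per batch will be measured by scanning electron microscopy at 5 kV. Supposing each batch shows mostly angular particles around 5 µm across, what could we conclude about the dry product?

If all three batches agreed and your conclusion still proved wrong, the first explanation to consider would be that you had measured something other than cornea. Dried salt can form angular particles of this size, and shape alone would not expose it. However, the 1.5 M NaCl is followed by three long buffer incubations, three water washes and a final dialysis against water, and acetic acid is volatile. For salt to dominate 300 randomly chosen particles, a substantial amount would have to survive all those steps, which is very unlikely.

Another possibility is that the digestion step supplied the particles, as bead debris or dissolved collagen that dried again. Agarose beads are much larger, rounded and soft, and you remove them. Pepsin is only weakly active at pH 4.5, and whatever collagen dissolves tends to freeze-dry into sheets or wisps. Neither is a likely source of mostly compact, angular fragments, whereas brittle fracture during freeze-milling explains them well. The coating adds only about 0.02 µm to their width, which is negligible.

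You could reasonably conclude that the process reproducibly gives a dry corneal matrix powder made up, by number, mostly of angular microparticles about 5 µm across. Report each batch's median and spread as projected dry dimensions. Their size once rehydrated would be a separate measurement.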